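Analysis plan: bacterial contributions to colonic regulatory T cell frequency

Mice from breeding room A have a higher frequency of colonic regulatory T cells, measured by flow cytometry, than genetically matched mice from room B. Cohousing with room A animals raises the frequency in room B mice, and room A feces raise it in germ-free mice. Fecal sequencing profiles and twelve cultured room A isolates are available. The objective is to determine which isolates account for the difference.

Recipients will be room A mice whose elevated frequency has been abolished by an antibiotic. Cohousing and feces transfer many species together, so their success does not establish that room B or germ-free mice harbor the partners a single isolate may require.

A pilot must show candidate depletion, a surviving residual community, and suppression lasting from withdrawal to tissue collection. Otherwise, we will test pools and leave-one-out mixtures in room B mice and classify single-isolate negatives as inconclusive.

After withdrawal, each group will receive one isolate daily for eight days. Room A controls will comprise untreated mice given saline and treated mice given saline, an unrelated commensal, or the isolate pool.

The primary contrast is each isolate against the treated saline baseline, accounting for cage. Restoration will be calculated from group means as (isolate − baseline) / (untreated − baseline).

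Hits will subsequently enter room B and germ-free mice, where failure will be reported as suggesting context dependence. Because this approach has little validation across traits, fecal sequencing will verify engraftment and track community recovery.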